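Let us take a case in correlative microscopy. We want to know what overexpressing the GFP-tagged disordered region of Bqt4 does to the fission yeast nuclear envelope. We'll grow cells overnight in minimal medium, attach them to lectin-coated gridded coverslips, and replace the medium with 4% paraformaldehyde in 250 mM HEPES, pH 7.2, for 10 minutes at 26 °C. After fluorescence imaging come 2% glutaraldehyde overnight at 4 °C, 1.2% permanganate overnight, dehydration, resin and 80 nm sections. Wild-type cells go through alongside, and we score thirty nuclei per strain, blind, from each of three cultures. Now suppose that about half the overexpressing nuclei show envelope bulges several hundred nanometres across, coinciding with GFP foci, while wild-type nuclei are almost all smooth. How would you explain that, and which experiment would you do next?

Aldehyde fixation is worth a thought, because protocols like this come largely from animal cells and rely on rapid penetration and little osmotic disturbance. Fission yeast has a wall and high turgor, and aldehydes immobilise lipids poorly, so some shrinkage or wrinkling is possible. However, formaldehyde crosses the wall readily, and permanganate is well suited to yeast membranes. An artefact would have to create bulges hundreds of nanometres across, specifically at GFP foci, while sparing identically treated wild-type nuclei. Fixation might alter their contours, but it is unlikely to create that pattern. Thin sections will also miss some bulges, so half may be an underestimate.

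The likeliest explanation is that the overexpressed disordered region accumulates at the envelope and deforms it locally, plausibly by binding and clustering anionic lipids such as phosphatidic acid and promoting membrane expansion. The images support the deformation, while the lipid mechanism remains a hypothesis.

Next, I would image live cells during induction, using an independent envelope marker and a phosphatidic acid sensor, with GFP alone as a control. Compare a similarly expressed mutant with its basic residues neutralised. Lipid enrichment at foci before bulging, with both lost in the mutant, would support that mechanism.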